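Dear student,

Roughly a third of the cells that ACSA-2 beads collect from juvenile mouse forebrain can belong to the myelin-forming lineage, although the beads are meant for astrocytes. Some probably carry the same antigen, and their transcripts then pass as astrocytic.

Likewise, calcein marks mineralizing bone in zebrafish, but also enters dead cells capping skin spikes on the jaw. When those caps are shed, the fish seems to lose mineral. Both labels reach more than their reputations suggest.

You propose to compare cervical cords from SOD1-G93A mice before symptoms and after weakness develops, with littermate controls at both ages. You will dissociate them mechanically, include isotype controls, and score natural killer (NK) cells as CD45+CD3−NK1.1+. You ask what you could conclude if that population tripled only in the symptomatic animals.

You too would be letting one label name everything it touches. NK1.1 is your bead or dye, and myeloid cells are your possible bystanders, so the tripling could falsely suggest NK recruitment.

In symptomatic cord, microglia and CD45-high F4/80+ cells can bear NK1.1. Unlike calcein uptake, this appears to be real expression, since microglia upregulate its gene, Klrb1c. Clean isotypes therefore wouldn't show that your extra cells were even lymphoid.

Published results are mixed, so please check yours. Exclude myeloid cells using CX3CR1 and F4/80, require NKp46 and CD49b, and see whether the rise remains. Then confirm it with NKp46 in sections, using spleen as your positive control.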